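An antiviral fails in the standard dengue mouse, so you might abandon it. That could be premature. These mice lack interferon receptors, and a drug acting on host cells may possibly need that signalling. It can still work in cells from ordinary mice.

Or you detect phosphate on a protein after adding your kinase, and claim a new substrate. But protein produced in *E. coli* can be phosphorylated already, probably by bacterial enzymes. Both mistakes assign a property of the starting stock to the treatment.

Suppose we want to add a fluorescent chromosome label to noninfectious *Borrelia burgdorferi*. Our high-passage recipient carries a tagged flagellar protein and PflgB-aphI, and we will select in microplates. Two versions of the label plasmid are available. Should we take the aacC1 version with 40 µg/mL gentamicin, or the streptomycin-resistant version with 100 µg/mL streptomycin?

Our recipient, like the mouse, has been altered for another reason. Like the bacterial protein, it might score positive before treatment, leaving us to screen wells of unlabelled cells. Analogy cannot tell us which drug is affected, so we need a specific fact.

PflgB-aphI can push the inhibitory gentamicin concentration from about 20 to 80 µg/mL, by a mechanism still unconfirmed, and untransformed cells grow at 40. Streptomycin shows no major cross-resistance, so take the second version, keeping kanamycin at 200 µg/mL. Whenever you do need the gentamicin version, use at least 80 µg/mL, and establish beforehand, with twofold dilutions, that your dose stops this very recipient while sparing an aacC1 strain.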